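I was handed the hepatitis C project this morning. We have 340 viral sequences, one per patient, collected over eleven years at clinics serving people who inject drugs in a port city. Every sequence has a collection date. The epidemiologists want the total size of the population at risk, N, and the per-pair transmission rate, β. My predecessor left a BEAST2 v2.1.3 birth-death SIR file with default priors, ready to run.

That file alone won't do. Even with converged chains, it can put N about fivefold too high and β about tenfold too low. I'll keep it for removal and sampling rates, where it does better.

For N and β, I'll add approximate Bayesian computation: simulate about ten trees per parameter proposal, score them against our dated tree with a normalized tree-shape kernel, and favor proposals with higher average similarity.

Evidence for this bias is limited and labs disagree, so I'll first test both methods on alignments like ours, simulated with known parameters.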